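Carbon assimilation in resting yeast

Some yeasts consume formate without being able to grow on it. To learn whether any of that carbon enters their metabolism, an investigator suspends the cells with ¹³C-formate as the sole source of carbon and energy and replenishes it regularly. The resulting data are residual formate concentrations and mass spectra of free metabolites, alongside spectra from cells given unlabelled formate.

Label in free metabolites can peak and then fall even while feeding continues. Formate supplies little energy, so the cells probably starve, and unlabelled biomass carbon dilutes their pools. A three-day incubation therefore tends to understate assimilation, although methionine may retain its enrichment.

Harvest at about 24 hours, during active consumption. Between feeds, divide the fall in formate concentration by time and cell density, and harvest earlier if this rate drops sharply. Evidence for the timing is limited, so confirm it with earlier and later samples. Growing or co-fed cells may behave differently.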